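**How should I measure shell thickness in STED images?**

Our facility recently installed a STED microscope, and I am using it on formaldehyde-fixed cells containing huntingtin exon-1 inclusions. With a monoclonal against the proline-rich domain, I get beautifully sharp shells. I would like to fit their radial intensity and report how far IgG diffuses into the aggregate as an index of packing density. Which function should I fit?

**Accepted answer:** Hold off on fitting, because that thickness may have little to do with diffusion. An inclusion that looks like a shell with one monoclonal can look solid with another against the same domain. Better resolution still shows only where your clone bound.

Find out which part of the domain it recognizes. The mixed stretch between the proline repeats typically gives rims, while the repeats themselves can be labeled in the interior. Apply one antibody of each kind together, using different host species and STED-compatible secondaries. Do not use retrieval, which may change the comparison, and run untransfected cells too. Borrow a few repeat clones if possible, as even those sharing an epitope behave differently.

Then select inclusions from either channel, overlay both profiles through the center, and mark each channel as ringed, filled or unlabeled.

If one IgG reaches the middle, your shell is not a general penetration depth. Describe it as the zone where that epitope is available. If you only ever get shells, restricted entry remains possible, but so do masked or missing epitopes, and curve fitting will not distinguish them.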